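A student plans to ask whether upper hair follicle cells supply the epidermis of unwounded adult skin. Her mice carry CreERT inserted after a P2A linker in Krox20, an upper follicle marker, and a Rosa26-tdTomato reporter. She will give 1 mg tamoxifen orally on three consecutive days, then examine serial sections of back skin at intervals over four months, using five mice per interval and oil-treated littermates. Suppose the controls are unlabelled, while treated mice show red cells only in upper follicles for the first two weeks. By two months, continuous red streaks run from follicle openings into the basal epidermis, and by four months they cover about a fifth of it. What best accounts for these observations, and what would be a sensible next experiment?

The main alternative to movement out of follicles is that Krox20 drives a little CreERT in the epidermis itself, labelling resident cells that later expand. However, recombination is an all-or-none event, and tdTomato is then expressed from Rosa26 regardless of how weak the driver was. Directly labelled epidermal cells should therefore be bright within days, yet serial sections show none for two weeks. A few missed cells would have to expand enormously to cover a fifth of the basal layer, and their patches would have no reason to connect consistently to follicle openings.

Labelling could also occur later, through leak or lingering tamoxifen. The unlabelled oil-treated littermates argue against leak, provided they carry both alleles and are sampled throughout. Tamoxifen and its metabolites can persist for days to a few weeks, but exposure is highest early, when the epidermis remained negative. Late recombination would also explain the continuous streaks poorly.

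The best explanation is that descendants of Krox20-expressing upper follicle cells move into the basal epidermis and expand there in unwounded adult skin. The follicle-only start, the delay and the connected streaks all support this. The fifth describes the labelled contribution at that site and time, and could underestimate the whole population's contribution if recombination was incomplete.

A sensible next experiment is sparse clonal tracing, using a lower tamoxifen dose or a multicolour reporter, with whole mounts or repeated live imaging of the same follicles. She should see individual clones start in the upper follicle and extend through the opening, taking care to avoid abrasion during hair removal. Following them for six to twelve months, with basal and differentiation markers, would show whether they become lasting epidermal progenitors or need continual replacement from the follicle.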